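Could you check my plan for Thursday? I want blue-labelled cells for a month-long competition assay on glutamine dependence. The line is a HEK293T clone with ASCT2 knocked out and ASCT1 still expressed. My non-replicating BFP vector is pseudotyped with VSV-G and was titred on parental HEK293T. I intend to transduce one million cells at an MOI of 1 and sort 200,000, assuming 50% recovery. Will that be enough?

Yes, that should be enough. Losing ASCT2 matters when the envelope depends on it. BaEV vectors, for instance, can lose around a thousandfold in effective titre when only human ASCT1 remains. Yours carries VSV-G, which enters through the LDL receptor family, so the parental titre is a sound guide.

At an MOI of 1, expect a positive fraction of 1 − exp(−1), or about 63%. Sorting one million cells with 50% recovery should therefore give roughly 315,000, even before any growth. Go ahead on Thursday as planned.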